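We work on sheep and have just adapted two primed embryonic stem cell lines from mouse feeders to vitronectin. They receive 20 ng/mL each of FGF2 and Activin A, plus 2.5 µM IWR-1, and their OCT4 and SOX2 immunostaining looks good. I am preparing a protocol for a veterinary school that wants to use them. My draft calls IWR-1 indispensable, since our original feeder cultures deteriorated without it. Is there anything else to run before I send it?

Yes, repeat that withdrawal on vitronectin, because your observation only establishes a need on feeders. Bovine cells also require IWR-1 there, yet can retain OCT4 and SOX2 without it for at least four passages in conditions like yours. The likely explanation is that feeders supply the WNT being blocked. Even in cattle, results vary between labs, and sheep may differ, so test both lines.

Keep your growth factors constant and prepare wells with and without IWR-1, each with and without the WNT activator CHIR99021. Start at the bovine dose of 3 µM. Include feeder wells lacking IWR-1 as a control for deterioration. Count and stain after four to five passages.

If markers survive withdrawal, vanish with CHIR99021 and persist with both drugs, your cells respond to WNT but the culture supplies too little to disturb them. Describe IWR-1 as dispensable in the short term, pending karyotype, differentiation and long-term stability checks. If withdrawal alone removes the markers, retain it and investigate residual feeders or endogenous WNT. Either way, keep it for feeder culture.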